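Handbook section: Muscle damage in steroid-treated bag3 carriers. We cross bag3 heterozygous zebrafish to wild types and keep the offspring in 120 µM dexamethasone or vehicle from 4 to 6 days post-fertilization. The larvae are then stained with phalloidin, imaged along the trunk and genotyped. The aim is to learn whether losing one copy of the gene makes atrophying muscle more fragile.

1. Split each treatment into heated and unheated dishes, allowing at least 20 larvae per genotype and condition across three experiments. Larvae fixed directly can look intact despite induced atrophy genes, probably because they swim too little to tear weakened fibers.
2. When dosing ends, hold the heated dishes at 39 °C for 1 hour with the larvae awake. This is the essential step, because warmth provokes swimming. Measure the medium's temperature, and leave the other dishes at 28.5 °C.
3. Check that genotypes swim similarly, since sluggish carriers could seem protected.
4. Record deaths, and only then add 0.2 mg/mL tricaine, which stops movement.
5. Fix promptly in 4% paraformaldehyde at 4 °C for at least 18 hours to preserve the damage.
6. Stain, count recoiled fibers blind to avoid bias, and compare severity classes by chi-square test.

These settings rest on limited evidence, so pilot them until treated wild types show mild damage and vehicle controls almost none. Heat also stresses proteins, so report susceptibility to detachment under heat challenge.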